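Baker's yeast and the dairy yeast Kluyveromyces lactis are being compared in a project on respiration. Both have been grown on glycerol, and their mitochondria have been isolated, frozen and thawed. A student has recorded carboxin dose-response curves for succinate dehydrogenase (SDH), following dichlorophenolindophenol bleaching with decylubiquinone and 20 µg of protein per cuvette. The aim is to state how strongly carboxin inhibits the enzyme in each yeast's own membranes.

The right measurement follows from three things that shape such a curve.

The first is competition. Carboxin binds where quinone is reduced. In the simplest model, v = Vmax[Q]/(Km(1 + [I]/Ki) + [Q]). Dividing by the uninhibited rate and setting the ratio to one half gives IC50 = Ki(1 + [Q]/Km). Added decylubiquinone thus weakens apparent inhibition by a factor that may differ between yeasts. To see potency at the native quinone level, add none, and collect electrons beyond complex III by measuring succinate:cytochrome c reductase.

The second is the activity present. More enzyme can take up more inhibitor and shift the curve, and 20 µg of protein need not contain the same SDH activity in both yeasts. Hence the preparations must be matched by activity.

The third is that enzymes in series share one output. Blocking complex III would also slow cytochrome c reduction, so we need a second entrance to the same native quinone pool. Glycerol-3-phosphate provides it.

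These points give the procedure.

1. Adjust both preparations to similar uninhibited SDH activity in 25 mM phosphate, pH 7.4, with 0.1 mM EDTA and 1 mM cyanide. Omit quinone and antimycin. The usual 3 µM rotenone is unnecessary because these yeasts lack complex I.
2. Preincubate with 10 mM succinate and then carboxin, covering nanomolar to several hundred micromolar as solubility allows, at constant DMSO.
3. Add 40 µM oxidized cytochrome c, record the rise at 550 nm and subtract the rate with 20 mM malonate.
4. Fit v/v0 = 1/(1 + ([I]/IC50)^h), with vehicle rate v0 and slope h.
5. Repeat for each yeast using 20 mM glycerol-3-phosphate as substrate. A far higher IC50, typically beyond tenfold, assigns the effect to SDH.
6. If that route slows, assay its dehydrogenase separately and antimycin-sensitive decylubiquinol:cytochrome c reductase, which is only indicative because it needs added quinol. A control IC50 near the succinate value means both complexes may contribute.

The model predicts the direction of the quinone bias, but its real size is uncertain. Supplementing vehicle and partly inhibited reactions with 80 µM decylubiquinone should reduce percent inhibition.

Native quinone still competes, so the result is a pathway IC50 for these conditions. A defined quinone titration is needed for Ki, for purified SDH, or if complex III is faulty or the more sensitive target.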